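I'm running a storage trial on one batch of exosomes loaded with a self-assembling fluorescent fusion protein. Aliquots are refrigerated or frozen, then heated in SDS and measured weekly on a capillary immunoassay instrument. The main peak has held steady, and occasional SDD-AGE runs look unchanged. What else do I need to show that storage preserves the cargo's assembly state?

Both readouts could miss changing oligomers, since SDS dismantles fragile ones and agarose resolves small ones badly. At each time point, treat intact, cargo-matched exosomes in PBS with 0.005% glutaraldehyde (15 minutes, 37°C). Quench with Tris before adding detergent, then compare monomer, oligomer, and larger fractions by SDS-PAGE and blotting. Always include exosomes containing only soluble cargo, which can smear without being aggregated, even when their parent lysate shows no multimers. This dose may not suit your fusion, so first titrate it to reveal oligomers while keeping that lysate monomeric.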